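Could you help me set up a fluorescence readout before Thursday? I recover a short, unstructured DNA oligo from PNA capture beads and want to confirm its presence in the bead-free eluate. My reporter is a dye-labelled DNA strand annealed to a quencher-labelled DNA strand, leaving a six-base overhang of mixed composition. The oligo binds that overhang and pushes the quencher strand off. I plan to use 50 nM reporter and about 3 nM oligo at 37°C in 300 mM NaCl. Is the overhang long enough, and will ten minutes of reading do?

Your design is reasonable, and ten minutes should be enough.

I would plan differently if the overhang belonged to a PNA strand paired with DNA. A DNA input displaces DNA from that kind of duplex slowly, probably because it must break strong PNA–DNA pairs. Such a reporter calls for ten overhang bases and minutes to tens of minutes of reading. Your PNA stays behind on the beads, however, and both reporter strands are DNA, so the usual rules apply.

Keep the six-base toehold, which is about where all-DNA rates typically level off, near k = 10⁶ M⁻¹s⁻¹. With reporter concentration R in large excess, the time to 90% signal is 2.3/(kR), or about 46 seconds at 50 nM. Sequence and temperature can shift that, but your window leaves ample room.

Prewarm the solutions, record a baseline, add the oligo and immediately read every few seconds. Include a reporter-only well. Fit a single exponential to a pure-oligo trace to confirm the timing, then run your eluates on that schedule.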